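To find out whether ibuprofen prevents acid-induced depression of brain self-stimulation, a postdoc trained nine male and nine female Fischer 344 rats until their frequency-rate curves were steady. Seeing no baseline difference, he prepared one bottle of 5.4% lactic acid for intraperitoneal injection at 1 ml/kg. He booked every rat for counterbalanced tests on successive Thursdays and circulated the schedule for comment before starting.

Do not give that solution to the females. A single injection could all but end their responding, and two weeks may not restore it. Equal baselines say little about acid sensitivity, and about 1.8% in females should resemble 5.4% in males. The recovery evidence is slight and other groups' findings conflict, so establish the match yourself. Step up from dilute acid in a few rats per sex, stopping at comparable, partial drops in maximal rate. Use those concentrations for ibuprofen, and postpone any test until that rat regains its pre-study baseline.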